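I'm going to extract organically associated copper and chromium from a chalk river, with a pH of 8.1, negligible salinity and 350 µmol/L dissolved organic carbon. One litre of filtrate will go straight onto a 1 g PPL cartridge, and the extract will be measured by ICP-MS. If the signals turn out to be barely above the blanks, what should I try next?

Most people would fear a saturated cartridge, but you'll be using only about a third of its carbon allowance.

Even a half-empty trap is selective, though. It lets through whatever lacks the property it grips, so the catch is both small and skewed. The genome program FALCON-Phase likewise keeps only sequence that aligns to its primary assembly, making genes in the discarded ends seem absent.

PPL favours uncharged molecules. At pH 8.1 most of your ligands are charged, so they escape with their metals, and the river looks poorer than it is.

Try taking the filtrate to a measured pH of 2 with trace-metal-grade HCl. Some complexes will dissociate, but in fresh water fourfold better carbon retention more than compensates. Expect about twice the copper and tens of times the chromium. Rinse with two cartridge volumes of 0.01 M HCl, and subtract matching blanks, especially for chromium.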